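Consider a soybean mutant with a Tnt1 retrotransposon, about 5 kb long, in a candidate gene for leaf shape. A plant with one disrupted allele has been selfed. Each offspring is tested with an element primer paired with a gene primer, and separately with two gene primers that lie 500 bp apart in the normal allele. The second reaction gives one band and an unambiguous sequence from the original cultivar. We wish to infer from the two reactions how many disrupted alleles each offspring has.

Soybean retains duplicates of most genes from ancient polyploidy, so the gene primers may have a second, slightly mismatched template of similar length.

First, let T be the number of intact target alleles. A short extension cannot cross the element, so only those alleles yield target product. The duplicate is present regardless of T.

Next, consider competition. When T is 2 or 1, the perfectly matched target gets ahead and can dominate the read. When T is 0, nothing competes with the duplicate. Once copied, its products carry perfect primer sites and can accumulate into a convincing band. If that occurs, we obtain these outcomes.

| T | Junction band | Flanking band | Flanking sequence |
|---|---|---|---|
| 2 | Absent | Present | Target |
| 1 | Present | Present | Target |
| 0 | Present | Present | Duplicate |

The cultivar tests only the first row, and the last two rows differ only in sequence. This reasoning does not say how common the problem is, but it dictates the check.

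1. Align the copies, placing primer 3' ends on differences and leaving other differences inside the product.
2. Sequence the flanking band from the two-band offspring. Compare it with each copy and the junction product's genomic portion. Target bases support T = 1, and consistent duplicate bases suggest T = 0.
3. If the duplicate amplified, add 3' mismatches against it. Require the band to disappear from presumed homozygotes and remain in hemizygotes, and keep one homozygote as a control.
4. If all reads are on target, examine segregation. A 1:2:1 ratio makes two thirds of carriers hemizygous, so n carriers lack homozygotes with probability (2/3)^n, below 1% at twelve. At that point, suspect an abnormal insertion, test both junctions, and seek another allele.
5. Verify crucial calls by junction PCR on 16 unselected selfed progeny. A normal hemizygote produces at least one negative with probability 1 − (3/4)^16, about 99%, whereas a homozygote produces none.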